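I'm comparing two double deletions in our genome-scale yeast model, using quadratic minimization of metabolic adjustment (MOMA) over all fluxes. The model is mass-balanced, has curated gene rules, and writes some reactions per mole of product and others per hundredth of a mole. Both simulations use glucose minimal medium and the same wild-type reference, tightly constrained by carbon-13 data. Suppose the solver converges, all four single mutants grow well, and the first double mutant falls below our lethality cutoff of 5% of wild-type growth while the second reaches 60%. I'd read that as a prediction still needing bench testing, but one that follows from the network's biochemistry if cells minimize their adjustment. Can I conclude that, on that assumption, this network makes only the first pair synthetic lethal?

Convergence, mass balance and curated gene rules deal with the obvious computational faults. The singles grow well, so neither double merely inherits a lethal deletion. An arbitrary wild-type reference could mislead me, but this one is shared and tightly constrained by carbon-13 data.

That leaves the distance itself. Quadratic MOMA sums squared changes in the numerical flux values. If I rewrite a reaction per hundredth of a mole, the same chemical conversion needs a flux value 100 times larger, so the same physical adjustment costs 10,000 times more. Mass balance still holds and the feasible chemistry is identical, but the optimum can move. The carbon-13 data fix the starting point without fixing these weights.

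Would that cancel because both mutants use one model? I can't assume so, because different deletions force flux through different bypasses. If the first pair needs reactions written in hundredths, the solver may sacrifice growth to avoid changing them, while the second reroutes cheaply. Conversely, heavy weights on growth-coupled reactions could be holding the second mutant near wild type. Even the gap between 5% and 60% is not safe against a 10,000-fold weighting. I don't know that either call would flip, but either could depend on notation.

I can separate out part of this by maximizing growth in the first double mutant, since that result is independent of reaction scaling. If even the maximum is below 5%, its lethality follows from the network's constraints. Otherwise, it depends on the adjustment metric. The second mutant demonstrably can reach 60%, though a differently weighted MOMA need not choose that state.

So I can't yet conclude that minimal adjustment makes only the first pair synthetic lethal. I would put the reactions on a common molar basis, converting bounds and reference fluxes and stating the biomass weight, then rerun the singles and doubles alongside that maximum-growth check. If the contrast persists, I would report it as a prediction under that explicit metric.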